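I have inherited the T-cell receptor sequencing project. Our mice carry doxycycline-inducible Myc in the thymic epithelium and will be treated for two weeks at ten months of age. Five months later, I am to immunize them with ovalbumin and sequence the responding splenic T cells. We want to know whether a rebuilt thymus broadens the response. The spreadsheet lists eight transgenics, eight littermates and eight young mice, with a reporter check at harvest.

What I really need is eight regrown thymi, and eight transgenics will probably give me three. Only about a third regrow. The others express the reporter just as well, so that check cannot separate them. Averaging by genotype would leave me a third of the effect and require roughly nine times the animals.

So I will induce at least 24, and preferably over 30 to cover bad luck and deaths. The rate rests on little evidence, so I should check it in a pilot.

I also need thymus size in living mice. I will scan spare, unimmunized young, aged and induced animals by ultrasound, count their thymic cells and regress count on volume. My cutoff can be the volume predicting 1.5 times the aged-control mean count, verified in additional mice.

Just before immunization, everyone gets scanned and I lock the labels: enlarged, unenlarged, doxycycline-treated littermate or young. Libraries stay individual. If regrowth broadens the repertoire, enlarged mice should exceed both other aged groups. Since I cannot randomize regrowth, I will also report baseline health, the fraction enlarged and the overall genotype comparison.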